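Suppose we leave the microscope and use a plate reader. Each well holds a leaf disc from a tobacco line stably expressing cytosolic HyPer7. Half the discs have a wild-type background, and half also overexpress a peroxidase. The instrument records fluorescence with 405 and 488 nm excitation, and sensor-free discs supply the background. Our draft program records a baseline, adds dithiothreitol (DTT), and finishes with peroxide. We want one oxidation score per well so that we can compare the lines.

Scaling every well to its own endpoints sounds like excellent control. Yet the discs are alive, and in peroxidase-overexpressing tissue DTT can push the ratio up. The likely explanation is peroxide made in response to reductive stress. The software would accept that raised value as zero and make the line look too reduced. Replicate wells would simply repeat the error.

Let us redesign the plate with separate wells for each treatment. Subtract background and calculate R = F488/F405. For each line, infiltrate some discs with 10 mM DTT and others with buffer, then read at a fixed delay, say three minutes. Accept DTT only if it reads below buffer. A flat trace is no substitute for that test. The reversal is known only from transiently expressing Nicotiana benthamiana at one dose, so these wells tell you whether it affects your lines.

Now add discs co-expressing cytosolic ascorbate peroxidase (APX), with matched controls lacking it, and confirm that APX lowers R in each background. Take Rmin from the single treatment that reproducibly goes lowest. Keep DTT out of the APX wells, where it can drive the ratio back up.

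Obtain Rmax with 10 mM peroxide in discs without the calibration APX. Stagger additions so that each is read at about three minutes, since oxidation can fade, and check saturation from 0.1 to 10 mM. Our line's own extra peroxidase may suppress this response.

Score each well as 100 × (R − Rmin)/(Rmax − Rmin), remembering that this index is neither a concentration nor a true oxidised fraction. If one line lacks a valid floor but the maxima agree, use wild-type endpoints throughout, with matched sensor, leaf stage and gain, and call the scale wild-type-referenced. If the maxima disagree, divide raw ratios by wild-type mock instead.

Finally, confirm that mean baselines fall between the endpoints. If the lines differ only after scaling, suspect your reference wells.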